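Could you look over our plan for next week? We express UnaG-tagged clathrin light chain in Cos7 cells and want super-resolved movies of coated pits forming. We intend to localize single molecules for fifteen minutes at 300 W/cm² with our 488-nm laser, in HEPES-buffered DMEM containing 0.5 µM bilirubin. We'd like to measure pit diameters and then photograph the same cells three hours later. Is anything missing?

As planned, you risk poorly sampled pits in cells immobilized by light. Add an oxygen scavenger, even though the cells are alive. UnaG will go on blinking, with an off-rate about one-fifth as high and more photons per localization. Keep your bilirubin, use phenol-red-free, high-glucose DMEM with 75 mM HEPES (pH 8) and 2% w/v glucose, and mix in 560 µg/mL glucose oxidase and 400 µg/mL catalase right before starting. Restore growth medium afterwards. Three-hour survival is realistic, but normal endocytosis isn't established, so verify pit turnover in both exposed and unexposed cells.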